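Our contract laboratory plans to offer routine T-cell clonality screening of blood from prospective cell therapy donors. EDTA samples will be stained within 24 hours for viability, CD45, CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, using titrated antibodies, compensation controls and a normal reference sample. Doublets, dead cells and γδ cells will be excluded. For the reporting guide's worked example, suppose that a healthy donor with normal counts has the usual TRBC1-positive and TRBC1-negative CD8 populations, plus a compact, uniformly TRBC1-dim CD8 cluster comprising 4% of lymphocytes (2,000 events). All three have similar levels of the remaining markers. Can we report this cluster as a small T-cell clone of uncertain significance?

TRBC1 indicates clonality because each αβ T cell uses one of two constant regions, so a polyclonal population contains both positive and negative cells. The inference requires a population to be identified by other features and then found to lack that mixture. Uniformly dim staining is accepted as evidence of restriction in that setting, typically in a subset with an otherwise distinctive phenotype.

Several ordinary explanations for this cluster are unlikely. Two thousand events are too many for sampling noise, and fresh blood with dead-cell and doublet exclusion makes debris or aggregates improbable. The γδ cells have been removed, compensation is controlled, and normal CD3 argues against receptor downregulation. Small CD8 clones are also common in healthy people, so a clone is plausible.

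However, only TRBC1 distinguishes this cluster. Selecting cells by their TRBC1 intensity and then citing its uniformity as evidence of restriction is circular. Gated on the remaining markers, they merge into a CD8 population containing both positive and negative cells. Normal CD3 also implies a normal amount of surface receptor, so the dimness more likely reflects how the antibody binds. The cells could carry TRBC1 with a less accessible epitope, or TRBC2 with weak cross-reactive staining. Either might be peculiar to one clone, but might also be shared by unrelated cells, for example through a common variable segment. Compactness cannot separate these possibilities, and neither titration nor another person's reference sample tests this donor's receptors.

Reporting a clone on this evidence risks mislabelling a healthy donor and writing that error into routine practice. The worked example should read “TRBC1-dim CD8 subset, 4% of lymphocytes, clonality not established.” The term T-cell clone of uncertain significance should be withheld unless receptor rearrangement testing of the sorted cluster independently demonstrates a dominant clone.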